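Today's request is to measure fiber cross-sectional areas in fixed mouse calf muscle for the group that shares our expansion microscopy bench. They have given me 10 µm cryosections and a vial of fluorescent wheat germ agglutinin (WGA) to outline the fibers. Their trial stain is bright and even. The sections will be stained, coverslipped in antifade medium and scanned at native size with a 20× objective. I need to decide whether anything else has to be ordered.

I do know of a situation in which a bright WGA stain disappoints. In protein-retention expansion, labels are attached to a gel through their amines, and WGA, being short of lysines, tends to be lost during digestion and washing. There I would use biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye, and verify the benefit myself because reports conflict.

These sections, however, go straight under a coverslip at their original size. Nothing has to anchor to a gel or survive a protease, so the lysine count is irrelevant. The trial stain is a fair preview of what I will image, and the vial I have will do.

I will stain as they did, wash, mount, and choose an exposure that avoids saturation. An unstained section will show me the autofluorescence, and I will confirm on the first slide that the outlines are continuous. Then I will segment the fibers, exclude torn or obliquely cut regions, and report areas using the ordinary pixel calibration. I do not need to order anything.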